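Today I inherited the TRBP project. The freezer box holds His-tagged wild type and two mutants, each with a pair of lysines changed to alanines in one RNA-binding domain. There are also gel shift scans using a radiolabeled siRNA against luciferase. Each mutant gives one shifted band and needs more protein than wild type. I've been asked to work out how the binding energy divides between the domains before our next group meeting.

One band can contain several proteins per RNA. With TRBP, disabling a domain can produce a bigger, slower complex even as affinity falls. Perhaps the unoccupied domains stick together, though that is unproven. If I just divide the Kd values, I may be comparing different assemblies.

I'll first rerun everything together with trace siRNA, from subnanomolar to micromolar protein, so the wild-type complexes serve as markers. But removing lysines changes charge, so mobility won't settle this.

Most of my time should go to gel filtration. I need at least three protein concentrations across each transition, with immunoblots of the fractions. A peak that moves steadily earlier would point to multimers. I also need free siRNA, which elutes large for its mass, and protein alone, to see whether assembly requires RNA. Light scattering can address any doubtful sizes.

I'll calculate RT ln[Kd(mutant)/Kd(wild type)] only if the protein counts agree. Failing that, my slide will show apparent Kd values beside sizes, and I'll propose measuring single domains after checking that they are monomers.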